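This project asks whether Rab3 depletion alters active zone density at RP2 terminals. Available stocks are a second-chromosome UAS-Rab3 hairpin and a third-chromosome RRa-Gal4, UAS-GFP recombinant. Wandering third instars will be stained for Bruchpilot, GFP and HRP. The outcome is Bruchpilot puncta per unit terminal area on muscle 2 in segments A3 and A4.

The analysis will include only larvae homozygous for the driver-GFP chromosome, controls included. Experimental animals will come from mating flies homozygous for both hairpin and driver to the homozygous driver stock. Directly crossing the starting stocks would yield heterozygotes, expected to show aCC alone, and could produce a false negative for RP2. Because reports of this copy number requirement vary, we will first tabulate labeling on muscles 1, 2, 9 and 10 at both dosages. After verifying Rab3 depletion in RP2, we will count puncta within its traced terminals.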